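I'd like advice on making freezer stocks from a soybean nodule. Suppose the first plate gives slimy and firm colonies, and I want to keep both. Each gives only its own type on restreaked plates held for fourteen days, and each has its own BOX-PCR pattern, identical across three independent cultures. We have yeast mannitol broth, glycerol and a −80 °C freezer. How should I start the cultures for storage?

Many people would worry about overlooking slow bradyrhizobia, but fourteen days gives them ample time to appear.

Two types from one source do make me ask whether each object you pick is really single. Units that cling together get handled as one, and nodule bacteria can stay mixed through repeated streaking, probably in clumps. For that to explain your two types, though, they would have to travel together, reappearing from single colonies or making replicate fingerprints disagree. Yours breed true and fingerprint consistently, which is just what successful separation looks like.

Ordinary colony picking is therefore right. Transfer one well-isolated colony of each type into its own broth, and grow at about 28 °C to late exponential phase. Add sterile glycerol to about 20%, divide each among several vials, and freeze them at −80 °C under separate strain numbers.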